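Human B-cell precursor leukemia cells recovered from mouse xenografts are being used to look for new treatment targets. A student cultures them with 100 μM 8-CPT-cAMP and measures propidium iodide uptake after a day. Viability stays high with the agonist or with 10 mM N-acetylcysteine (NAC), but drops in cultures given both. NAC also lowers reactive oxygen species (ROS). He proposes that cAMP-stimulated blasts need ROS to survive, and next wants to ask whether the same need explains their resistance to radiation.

**Question 1. Has he shown that the cells need ROS?**

He has not. NAC and 8-CPT-cAMP jointly trigger apoptosis in this type of leukemia, whereas ascorbate lowers ROS without doing so. The death therefore seems to arise from something other than scavenging. EPAC signaling and sustained calcium elevation are implicated, although a chemical contribution from the analog remains possible. Carried into a radiation experiment, this killing would pass for lost protection. Subtracting it would not restore a valid test, and a smaller NAC dose is not known to prevent it.

**Question 2. How should he set up the radiation experiment?**

He should switch to ascorbate and first compare vehicle, agonist, scavenger and the mixture in unirradiated cells. A scavenger is unsuitable if the mixture kills clearly more than either ingredient, however harmless it is alone.

He should then treat 4 × 10⁵ cells/mL with 100 μM ascorbate for an hour, add 100 μM 8-CPT-cAMP, and irradiate after 45 minutes. The 10 Gy used for REH cells is a starting point that his material may require him to adjust. All four treatments need irradiated and unirradiated samples, read with propidium iodide at 24 hours.

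Two hours after irradiation, he should measure ROS with CellROX Green. A 30-minute exposure to 25–50 μM hydrogen peroxide, with and without ascorbate, serves as the control. Ascorbate must also suppress the ROS induced by the treatment itself.

**Question 3. How should he read the outcome?**

He first confirms that the unirradiated mixture was nontoxic. He then finds radiation-specific killing from 1 − (irradiated viability / matched unirradiated viability) and asks how far the agonist lowers it, with and without ascorbate. Protection that survives a fall in ROS counts against his idea. Protection that falls along with ROS supports it, subject to confirmation with another compatible scavenger. More death than radiation alone produces points toward a toxic interaction.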